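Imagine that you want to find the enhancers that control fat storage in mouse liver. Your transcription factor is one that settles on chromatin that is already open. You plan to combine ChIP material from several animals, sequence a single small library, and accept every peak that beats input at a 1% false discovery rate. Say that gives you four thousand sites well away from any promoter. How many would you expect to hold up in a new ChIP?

It is tempting to say ninety-nine percent, but significance against input makes no such promise. For ETS1 in human Jurkat cells, with similarly light sequencing, roughly one significant peak in four falls outside the DNase-sensitive regions of primary T cells. Those peaks are almost all distal, and most fail ChIP-qPCR. Probably most are false calls, although they could just be the weakest peaks, which a higher threshold would also catch.

In liver, that is a risk you have to measure. Find a liver accessibility map, and ask whether the best 250 bp of each distal peak directly overlaps an open region. Compare the scores of the two groups. Now take about ten outside peaks, from weak to strong, and pair each with an inside peak of similar score. That pairing is what separates accessibility from strength.

Run qPCR on two new ChIPs. A site passes when its mean signal, normalized to input, is at least double the mean of two negative regions. If success tracks score in both groups, or both mostly fail, raise your threshold. If outside sites often pass at any score, change maps or merely annotate. If only inside sites pass, filter on accessibility.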